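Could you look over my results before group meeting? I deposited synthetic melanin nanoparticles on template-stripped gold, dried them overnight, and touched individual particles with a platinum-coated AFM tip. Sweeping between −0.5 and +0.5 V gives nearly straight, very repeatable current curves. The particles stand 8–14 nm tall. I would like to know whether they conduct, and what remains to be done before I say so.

You still need to learn what an insulator does at those heights. Although tunnelling spans only a nanometre or two, tip–substrate leakage can imitate conduction up to about 20 nm, even in dry samples with repeatable curves. Laboratories disagree, and some find far lower limits, so measure yours.

1. Deposit vaterite and gold reference particles spanning your sample's heights and beyond. Match the substrate, tip type and settings, vacuum-dry everything overnight, and measure in dry gas.
2. Take about 100 bare-substrate sweeps to establish your highest measurable conductance.
3. Locate particles in non-contact mode, lifting between points. For each sweep, record h = z(tip in contact) − z(substrate).
4. Fit G = dI/dV near zero bias and plot it against h for all three materials.
5. Interpret melanin only above the height where vaterite falls to noise while gold stays high.

If your particles fall short, report current that could not be distinguished from leakage. Then try thicker, continuous melanin, whose conduction would support, without proving, conduction in single particles.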